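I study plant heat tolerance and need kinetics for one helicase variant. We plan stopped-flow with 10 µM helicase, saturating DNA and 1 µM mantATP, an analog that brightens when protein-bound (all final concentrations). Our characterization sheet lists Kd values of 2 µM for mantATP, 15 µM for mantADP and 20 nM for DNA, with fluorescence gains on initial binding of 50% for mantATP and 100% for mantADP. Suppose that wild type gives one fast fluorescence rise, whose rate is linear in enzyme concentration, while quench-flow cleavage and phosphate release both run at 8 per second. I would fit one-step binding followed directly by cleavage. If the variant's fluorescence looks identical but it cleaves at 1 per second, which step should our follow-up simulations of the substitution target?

The case for targeting chemistry depends on whether a single fluorescence rise excludes a step between binding and cleavage. With enzyme in tenfold excess, this is a single turnover, and the signal before and after cleavage can be estimated.

At 10 µM helicase, a Kd of 2 µM puts about 82% of mantATP on the enzyme, and a 50% gain gives a signal 41% above baseline. For mantADP, a Kd of 15 µM leaves about 39% bound, and a 100% gain gives 39%. The brighter product is almost exactly offset by its weaker binding. Provided mantADP equilibrates quickly, the entire conversion is nearly invisible, whether it runs at 8 or 1 per second. Identical traces therefore support unchanged initial binding but say little about later events. DNA occupancy is an unlikely explanation for the slowdown, since DNA is saturating.

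An extra intermediate might still be expected to show itself, but only if it accumulates. Many helicases are known to close their motor domains around ATP before cleavage. If closure ran at 8 per second and cleavage at an illustrative 200, the closed state would hold at most about 4% of the nucleotide, with a lag of only 5 milliseconds. Quench-flow and phosphate release would both report roughly 8 per second. Their agreement shows that phosphate leaves promptly, without identifying what limits cleavage.

The variant could thus have either slower closure or slower chemistry, and these call for quite different simulations. Raising helicase to 50 µM would break the cancellation, giving about 48% before cleavage and 77% afterwards, but both mechanisms predict that slow phase, so it would not separate them.

It is clear that these data do not identify the step, and slow closure is a real possibility, though unproven. The simulations should wait for a direct comparison of closure in both proteins, using an interdomain FRET reporter with cleavage blocked by a nonhydrolysable analog that supports closing. Rates near 8 and 1 per second would point to conformational simulations, while equally fast and complete closure would justify targeting chemistry.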